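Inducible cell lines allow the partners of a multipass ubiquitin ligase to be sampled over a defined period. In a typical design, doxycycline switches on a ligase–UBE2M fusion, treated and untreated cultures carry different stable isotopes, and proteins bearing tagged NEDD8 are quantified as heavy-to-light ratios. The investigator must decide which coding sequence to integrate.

Compare transfer activity before establishing the lines. Test three RING-free fusions in ligase-null cells: a minimal cytosolic binding domain, that domain with its neighboring binding region, and the whole protein minus its RING. Retain those that increase total NEDD8 conjugates and modify a known substrate relative to unfused ligase. The most native construct may be expressed yet nearly inert, which isotope ratios cannot remedy, whereas soluble fragments can label even membrane-anchored targets. For AMFR, favor CUE through G2BR. Whether other ligases behave alike is uncertain and requires this pilot.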